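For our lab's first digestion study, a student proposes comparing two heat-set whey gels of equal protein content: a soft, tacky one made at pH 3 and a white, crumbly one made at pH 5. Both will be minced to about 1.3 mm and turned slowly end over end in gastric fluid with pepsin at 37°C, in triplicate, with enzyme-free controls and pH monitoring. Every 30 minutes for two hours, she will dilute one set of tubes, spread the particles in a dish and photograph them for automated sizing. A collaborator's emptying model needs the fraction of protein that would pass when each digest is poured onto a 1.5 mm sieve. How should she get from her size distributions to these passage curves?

The natural calculation is to convert particle outlines to volumes and call everything below 1.5 mm passed. For that to work, particles spread in a dish must behave as they would when the undiluted digest meets a sieve, and your two gels give reason to doubt it.

The soft, tacky pieces may stick together during slow tumbling, forming clumps much larger than the mesh. Diluting and spreading could separate them again, so the photograph would show small particles from a digest that would mostly be retained. The crumbly gel is more likely to remain loose and shed fines. The error could therefore differ between gels and even reverse their ranking. Pepsin might remove the tackiness, and soft pieces might slip through openings smaller than themselves, so I can't be sure of the direction. Neither effect would be captured by size alone, however.

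Could a better calculation rescue the images? A shape correction might improve the volume estimates, but it cannot recover clumps dispersed before photography. Nor does volume reliably give protein. The gels start with equal protein content, but the pH 3 gel may swell differently, and dissolved peptides pass the sieve without appearing in any picture. With pieces starting at 1.3 mm, only about 15% linear swelling also takes them to the cutoff. I am less concerned about pH drift or random variation, since she monitors pH and runs triplicates. Her enzyme-free controls will help identify what pepsin does, but their images share the same blind spots.

I am fairly confident that she should measure passage directly instead of deriving it from the size distributions. At time zero and each sampling time, she should pour each whole, undiluted digest onto a 1.5 mm sieve and let it drain for a fixed period, without rinsing or pressing. She should then measure total nitrogen in the passed and retained portions, including anything stuck in the tube, and correct for the added pepsin. Passed protein divided by total protein, plotted against time, is the curve your collaborator needs.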